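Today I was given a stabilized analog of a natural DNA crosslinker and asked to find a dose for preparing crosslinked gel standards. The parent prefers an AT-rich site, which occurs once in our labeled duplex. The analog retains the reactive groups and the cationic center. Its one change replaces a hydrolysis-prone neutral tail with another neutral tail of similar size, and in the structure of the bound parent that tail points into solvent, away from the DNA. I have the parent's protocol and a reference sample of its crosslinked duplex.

A hasty verdict that this analog needs a new target would send me redesigning a perfectly suitable duplex. Stabilization can reverse sequence preference when it removes a group that both favors the native site and excludes others. A cationic hydrogen-bond donor, for example, is drawn to an AT-rich minor groove but clashes with guanine amino groups. Even for that kind of change, the evidence for reversal is limited.

Here the cationic center is still present, and the altered tail does not touch DNA. Its charge is unchanged and its size is similar. No attraction has been lost and no clash relieved, so our usual duplex is the right substrate for an ordinary titration.

1. I will anneal the labeled duplex and use the buffer, pH and temperature in the parent's protocol.
2. I will incubate equal amounts of DNA with a dilution series of the analog for a fixed time, including a solvent-only sample. The range should be broad, because a longer-lived compound may need a different dose.
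3. I will stop the reactions and run them on a denaturing gel beside the reference sample, avoiding harsh heating that could break labile adducts. The reference shows where the crosslinked duplex migrates.
4. After subtracting background, I will divide crosslinked intensity by the sum of crosslinked and uncrosslinked intensities in each lane. The solvent-only lane will reveal any incompletely denatured duplex that could pass for product.
5. I will choose the lowest dose that gives enough product in a clean band, without smearing or extra species.
6. I will repeat that condition with independently prepared reactions, then scale up at the same concentrations.

If the yield is reproducible and the band runs with the reference, I can record the dose and make the standards.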